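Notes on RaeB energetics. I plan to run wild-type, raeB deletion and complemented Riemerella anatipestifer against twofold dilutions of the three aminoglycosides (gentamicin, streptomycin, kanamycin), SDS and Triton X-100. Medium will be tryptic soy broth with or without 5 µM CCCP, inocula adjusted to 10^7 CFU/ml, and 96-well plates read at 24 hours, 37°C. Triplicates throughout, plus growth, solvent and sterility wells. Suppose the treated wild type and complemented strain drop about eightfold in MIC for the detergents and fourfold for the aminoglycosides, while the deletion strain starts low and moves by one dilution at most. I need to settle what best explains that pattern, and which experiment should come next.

Let's ask what CCCP changes besides pumping. It also stresses the cell, so an added toxic effect could lower MICs without involving RaeB. To explain our pattern, though, that effect would have to be four- to eightfold in both strains carrying RaeB and nearly absent in the deletion. That is unlikely, provided the CCCP-only wells grow well and the deletion's MICs lie above the bottom of our dilution range.

We also know that aminoglycoside uptake depends on membrane potential, and that effect need not cancel exactly between strains. However, reduced uptake would raise MICs, so it cannot produce the observed fall. The deletion's small shift suggests that it is modest at this dose, and the detergents give the same answer without needing energised uptake.

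Our best explanation is therefore RaeB-dependent efflux powered by the proton motive force. CCCP removes most of the pump's protection, complementation restores that sensitivity, and the deletion has little left to lose.

Next, we should substitute the conserved proton-relay residues, express the variants in the deletion strain and confirm their membrane levels. We would expect deletion-like MICs with little further response to CCCP, which would tie resistance to RaeB's own proton coupling without de-energising the whole cell.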